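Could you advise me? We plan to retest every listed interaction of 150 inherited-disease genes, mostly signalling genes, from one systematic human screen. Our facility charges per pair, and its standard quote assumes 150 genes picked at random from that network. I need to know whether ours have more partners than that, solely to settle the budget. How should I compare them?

Extra attention paid to famous genes isn't a concern, since your pairs come from a systematic screen.

Your list does lean towards one function, and functions differ in connectivity. That misleads when someone credits a high partner count to disease involvement, a claim that requires non-disease controls of the same functional composition. But the error needs a claim about why the count is high, and you are making none. Signalling may well account for your whole excess, and each pair will still cost the same.

Draw 1,000 uniform random sets of 150 genes from the network, as the quote assumes. Count the distinct pairs involving each set, see where your list falls, and budget from your actual total.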